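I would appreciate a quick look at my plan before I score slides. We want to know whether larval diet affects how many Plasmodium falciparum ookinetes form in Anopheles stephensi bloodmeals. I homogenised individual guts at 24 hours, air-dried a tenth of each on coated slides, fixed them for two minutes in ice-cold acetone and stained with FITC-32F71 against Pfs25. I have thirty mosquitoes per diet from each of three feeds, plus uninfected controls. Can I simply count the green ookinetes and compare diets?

Yes, go ahead. Clone 32F71 can make infected guts look empty when they have been fixed in paraformaldehyde, apparently because it no longer recognises the ookinetes. Your smears were fixed in cold acetone, which preserves binding, so that concern does not apply. Homogenising loses position, but your question needs only numbers.

Code the slides, use the uninfected smears to judge background, and count the elongated green ookinetes across each whole spot. Multiply by ten for the number per gut, then compare diets with feed included as a blocking factor.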